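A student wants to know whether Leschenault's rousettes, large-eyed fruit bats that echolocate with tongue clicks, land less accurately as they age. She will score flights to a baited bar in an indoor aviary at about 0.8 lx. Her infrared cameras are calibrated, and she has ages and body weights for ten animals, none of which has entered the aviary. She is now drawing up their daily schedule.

Teach the bats where the bar is with the lights on, and dim the aviary only after they have mastered the task.

**1. Why should she avoid starting at the level she will use for measurement?**

Bats may fail to learn a location in light that is adequate for visiting it once it is familiar. The likely, unproven reason is that sight reaches farther than sonar and reveals the layout, which memory later supplies. Starting dim could leave her with few or no trained animals, and she should change the lighting before recruiting more.

**2. What should the schedule contain?**

First, she fixes the bar in its final position, marks that position, and lights the aviary to about 28 lx. The bats explore until they find the bait, while inaccessible fruit elsewhere controls for smell.

Next, with the lights still on, she releases them from varied places and allows three minutes of rest after landings. Each must reach 80% success on two consecutive days. Landings after several approaches count, with direct landings recorded separately.

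She then lowers the light to 0.8 lx, moves nothing, and retrains each bat to the same standard, however long it needs. Measurement begins only after this second pass. If a bat stalls, extra lit practice or gradual dimming is reasonable, though untested.

**3. What should she check before interpreting the landings?**

The advice rests on thin evidence from Egyptian fruit bats, so she should confirm that her first few rousettes regain the standard after dimming. Accurate landings may also reflect memory more than sensing. She can move the bar about 15 cm on at most one mid-session trial daily and watch for flights toward its old position. Finally, she cannot claim that the bats landed without vision, because they may still see at 0.8 lx.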